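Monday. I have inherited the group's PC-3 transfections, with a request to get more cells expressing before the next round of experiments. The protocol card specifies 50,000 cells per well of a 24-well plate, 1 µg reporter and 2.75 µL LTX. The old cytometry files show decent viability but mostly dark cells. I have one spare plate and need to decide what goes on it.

My instinct is to add plasmid, but PC-3 already takes up plenty. It also mounts an interferon response to DNA, so our microgram could be working against us. A tenth of that might light up considerably more cells.

I'll run 1, 0.5, 0.25, 0.1 and 0.05 µg, three wells each. All get the full 2.75 µL LTX. I won't balance with empty vector, since that restores the suspected trigger. The mechanism isn't settled, so I'll let our own percent-positive curve decide and keep the lowest dose that matches the best.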